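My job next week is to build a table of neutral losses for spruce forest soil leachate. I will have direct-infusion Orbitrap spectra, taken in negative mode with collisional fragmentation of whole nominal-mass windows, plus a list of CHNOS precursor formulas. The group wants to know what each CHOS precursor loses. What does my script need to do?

I should match first and filter afterwards. In such material, some precursors, particularly CHOS ones, match losses containing phosphorus, chlorine or fluorine, and a formula filter would hide that from me. The evidence is thin, and the cause could be overlapping ions, a wrong assignment or chance. My script will compare all precursor-minus-product differences in each window with a broad loss list that includes those elements, then check the hits against each formula. Wherever conflicts repeat, I'll mark the formula uncertain and claim no additional element until it is independently confirmed.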